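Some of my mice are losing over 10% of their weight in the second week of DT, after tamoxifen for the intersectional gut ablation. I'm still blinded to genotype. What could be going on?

My best bet is gut injury from the ablation, either on target or from leaky DTR expression in wider epithelium. DT toxicity from a dosing error is next, then lingering tamoxifen effects or injection injury.

Have a colleague compare weights by genotype so you stay blinded. Loss only in full-genotype mice suggests ablation, loss in single-recombinase DTR carriers suggests leak, and loss in mice without DTR points to dosing or handling. Keep the two single-recombinase groups separate, since any leak is likelier to show with the broader driver, which leaves more cells behind one stop. If the loss clusters by cage, check water and infection.

Today, pause DT in affected mice, call the vet, give wet mash and warmed saline, and weigh daily against your humane endpoints. Recheck the dilution, and save gut rolls from any you cull. Ablation or leak calls for fewer, lower doses, and tamoxifen effects for a longer washout.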